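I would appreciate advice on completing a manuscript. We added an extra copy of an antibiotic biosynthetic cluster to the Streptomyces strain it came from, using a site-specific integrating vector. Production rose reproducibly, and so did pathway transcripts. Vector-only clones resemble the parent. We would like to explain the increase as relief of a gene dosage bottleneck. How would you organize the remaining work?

I would put most of the effort into learning what one copy does at the integration site when the native cluster is gone. You have added a cluster and given it a new chromosomal neighborhood in the same operation. Relocation alone can increase production severalfold, as much as having both copies, but it can also leave production unchanged. Your vector-only clones account just for the backbone and the interrupted site.

First, remove the native cluster and show that the antibiotic is no longer made. Try to remove every gene present on the construct, since any regulator or resistance gene left behind will be doubled later.

Second, introduce the construct into both that mutant and the parent. If it was not cloned from this exact parent, sequence it to rule out differences.

Third, establish where the copies are and how many there are. Junction sequencing and Southern blots of pulsed-field gels will help reveal insertions at secondary sites.

Fourth, run several independent clones of each genotype together with the parent and vector control. Use all the titers, because picking winners exaggerates gains.

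Fifth, take E as the vector-control titer, R as the relocated single-copy titer and D as the two-copy titer. Then D − E = (R − E) + (D − R), which is the effect of moving the cluster plus the effect of also having the original. Dosage is supported when R equals E and D is higher. When R equals D, moving the cluster is sufficient, though both strains might be short of precursors. Anything between points to both factors.

Finally, sample biosynthetic, regulatory and resistance transcripts throughout fermentation. The increase you already see is compatible with either account.

Other groups' findings conflict, and support for position effects in native producers remains modest, so let your own comparison decide. If you publish without it, describe a gain that the vector cannot explain, attributable to copy number, location or both.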